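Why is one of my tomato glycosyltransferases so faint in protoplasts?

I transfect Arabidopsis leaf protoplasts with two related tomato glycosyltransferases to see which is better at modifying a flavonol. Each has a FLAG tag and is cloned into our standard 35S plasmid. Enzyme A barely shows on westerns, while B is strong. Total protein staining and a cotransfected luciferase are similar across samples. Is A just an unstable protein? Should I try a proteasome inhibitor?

Best answer: Save the inhibitor for later and build two more constructs. Your luciferase shows that DNA got in, and your stain shows that the lanes were loaded evenly. Neither tells you whether that plasmid works equally well with both coding sequences. It may handicap A far more than B, and in another backbone they could look alike.

Find a plant expression vector with a different 5′ untranslated leader. Keeping 35S is fine, but check the stretch from promoter to start codon, because differently named plasmids can share it. Clone in both A and B with the same tags and start codon context as before. Moving only A would leave you unable to tell a selective improvement from a generally stronger vector.

Next, transfect one protoplast batch with all four constructs, using two or more independent preps of each, and repeat with fresh batches. Load a dilution series to make sure B is unsaturated and A is measurable. Normalize FLAG to total protein and work out R = A/B per vector. Compare R across batches, or test the enzyme-by-vector interaction on log signals.

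A reproducible shift in R means that relative expression depends on the vector. With R near one, you have no grounds for calling A inherently hard to express. If A lags just as badly in both, go ahead with RNA measurements and degradation experiments. There is too little evidence to say how often a swap helps, particularly in plants, so let your blot decide.

For the flavonol assay, use whichever constructs give equal measured amounts of enzyme, even from different backbones. Subtract the activity of control protoplasts and check specificity with a normally expressed, catalytically dead version. Equal amounts may still give unequal activities.

Until then, report only that A accumulated less from this named plasmid in these protoplasts, and that the construct may be responsible.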